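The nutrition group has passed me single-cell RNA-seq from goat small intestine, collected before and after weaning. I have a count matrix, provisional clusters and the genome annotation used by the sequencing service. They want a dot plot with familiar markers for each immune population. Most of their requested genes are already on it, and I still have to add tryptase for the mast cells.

Most people would type in the human symbols, try the unnamed loci and finally blame dropout. I would then overlook any counts stored under an unrelated, respectable name. Horses offer the warning, as EquCab3.0 appears to call tryptase RET. I have no grounds to assume goats share that error, so I will let the cells supply the candidates.

My anchor will be the cluster with MS4A2, FCER1A, LTC4S, HPGDS and GATA2. After ranking its markers by fold change, I will shortlist the strong ones whose names seem foreign to mast cell biology.

An odd name proves nothing, so the real work is extracting those proteins from the goat reference and aligning them against human tryptases. I will accept only a highly homologous product of around 275 amino acids with the histidine, aspartate and serine triad conserved. Its expression must also coincide with MS4A2 and FCER1A.

Any confirmed match gets both names on the plot and a corrected mapping before orthologue or pathway analysis. Otherwise I will record tryptase as unresolved.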